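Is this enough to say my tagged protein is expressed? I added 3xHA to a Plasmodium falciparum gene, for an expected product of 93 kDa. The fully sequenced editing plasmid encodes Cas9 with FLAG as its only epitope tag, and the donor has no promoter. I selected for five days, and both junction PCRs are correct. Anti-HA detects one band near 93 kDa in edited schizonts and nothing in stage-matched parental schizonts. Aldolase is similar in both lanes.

A band confined to the edited lane arises when transfection introduces something the antibody recognises. The parent accounts for native proteins that cross-react, so what remains to ask is how many HA-bearing proteins you introduced.

Sometimes there are two. Many pDC2-type plasmids put 3xHA on Cas9, which can stay expressed in recovered parasites and produce signal at about 168 kDa, along with a presumed fragment at about 95 kDa. With such a plasmid, a target of your size would need an additional control expressing Cas9 alone.

Your Cas9 carries only FLAG, however. Even if it persists or breaks down, it has no HA epitope to contribute. The parent is therefore the appropriate negative control, and you need no extra line.

You have correct junctions, a band of the predicted size, and a clean parental lane matched for stage and loading. Go ahead and report that the tagged protein is expressed in schizonts. Show the full blot with aldolase and the PCRs, and repeat with an independent harvest as you normally would.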